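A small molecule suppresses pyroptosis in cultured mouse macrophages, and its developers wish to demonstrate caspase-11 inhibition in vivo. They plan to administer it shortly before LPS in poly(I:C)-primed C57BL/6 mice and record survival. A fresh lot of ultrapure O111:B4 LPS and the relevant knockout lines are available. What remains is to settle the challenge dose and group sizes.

Mortality in this model develops after poly(I:C) induces caspase-11 and LPS activates it. Although induction bypasses TLR4, death at moderate doses may still require that receptor. The tempting choice, a dose that most *Casp11*−/− mice survive, can thus make a TLR4 antagonist resemble a caspase-11 inhibitor.

The dose should instead be set by the fate of *Tlr4*−/− mice. Give both knockout lines and wild types 10 mg/kg poly(I:C), then LPS in PBS seven hours later, both intraperitoneally. Explore doses near 25 mg/kg, and select the lowest that dependably takes *Tlr4*−/− animals to humane endpoints while leaving *Casp11*−/− animals an advantage. Evidence for this threshold is limited, and it may move with colony and lot. Should no dose qualify, survival cannot isolate caspase-11.

Expect even complete inhibition to save only about a quarter of the mice, and resist weakening the challenge. Distinguishing that fraction from zero with 80% power requires roughly 25–30 per group, so size a log-rank comparison from pilot times. Finally, compare compound with vehicle in wild-type and *Tlr4*−/− mice for longer than 48 hours, and confirm the target biochemically.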